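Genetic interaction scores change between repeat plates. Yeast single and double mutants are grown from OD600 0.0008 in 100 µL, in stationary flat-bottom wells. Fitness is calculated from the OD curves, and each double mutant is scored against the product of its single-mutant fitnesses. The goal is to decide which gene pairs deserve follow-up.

Averaging more plates is the common remedy, but it leaves the underlying readings unreliable. Yeast seeded this sparsely form isolated microcolonies whose placement under the beam changes apparent fitness, even when founder counts nearly match. Regrow log-phase cells unshaken in 200 µL from roughly OD600 0.01, set by spectrophotometer, so that growth carpets the floor. Treat that density as provisional, and test a range in quadruplicate. Select the smallest inoculum producing agreeing curves and an even lawn after one day, then recalculate the scores from plates grown that way.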